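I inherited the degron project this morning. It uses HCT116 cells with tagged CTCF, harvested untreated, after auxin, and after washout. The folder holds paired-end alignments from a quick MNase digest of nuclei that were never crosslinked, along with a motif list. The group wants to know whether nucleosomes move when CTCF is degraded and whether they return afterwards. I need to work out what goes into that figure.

Above all, I must split the fragments by length before averaging anything: about 162–188 bp for the neighbouring nucleosomes, and 122–137 bp for whatever sits on the motif. Bound CTCF sites can shed pieces almost as long as a core, so my habitual 130–200 bp filter might draw a nucleosome there before auxin and blur any real replacement afterwards. Dropping 138–161 bp hurts, since 147 lives there, but this digest should leave plenty of nucleosomes carrying linker.

Can I trust those cutoffs? Not every lab sees this pattern. I'll plot length against motif distance in untreated cells and keep my minimum above where the central cloud fades. If digestion is comparable, all three samples get the same windows and the same site clusters, defined by untreated central signal.

I also mustn't call a hole in the long profile nucleosome-free, because my filter could hide fragile nucleosomes. I'll request H3 ChIP at light and heavier digestion, where falling central H3 would point to them. And I need CTCF ChIP from every treatment before saying which sites lost the protein, especially if their arrays survive.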